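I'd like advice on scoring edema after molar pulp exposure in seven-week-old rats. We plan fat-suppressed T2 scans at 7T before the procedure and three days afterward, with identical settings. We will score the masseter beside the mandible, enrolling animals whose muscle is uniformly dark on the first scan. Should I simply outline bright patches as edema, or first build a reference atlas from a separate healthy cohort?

Fat can mimic fluid on these images, but your sequence suppresses it.

Whenever brightness is equated with injury, I ask whether the site would have been bright anyway, since a normal feature would then be counted as a lesion. That happens inside these very teeth. Sound pulp horns in young rats are routinely bright, and reading them as edema labels healthy molars as inflamed.

The error needs a normally bright structure within the region being scored. Yours is muscle that each animal's own baseline will have shown to be dark, so an atlas has nothing to subtract.

Take your first option. New high signal in muscle on fat-suppressed T2 images is conventionally read as edema. Outline it on each slice, multiply the summed area by the slice spacing, and report one edema volume per animal.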